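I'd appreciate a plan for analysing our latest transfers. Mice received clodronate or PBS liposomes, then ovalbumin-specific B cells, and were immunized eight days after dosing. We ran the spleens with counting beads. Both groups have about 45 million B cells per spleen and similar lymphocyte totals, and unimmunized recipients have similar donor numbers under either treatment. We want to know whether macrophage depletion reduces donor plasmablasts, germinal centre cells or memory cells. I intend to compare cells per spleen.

Numbers like yours come from scaling gated events by bead recovery, and each reflects both the size of the B cell pool and the subset's frequency within it. They become misleading when clodronate shrinks the pool, because general loss then looks like defective priming across the board. That situation calls for expressing subsets relative to total B cells. Your groups, however, each have about 45 million B cells, and their baseline donor numbers agree. Go ahead with cells per spleen.

1. Gate live single cells, then B cells, taking in the CD138-positive cells that have lowered CD19. Identify donor cells and apply the same three subset gates to both groups.

2. Calculate cells per spleen as (subset events ÷ bead events) × beads added to the tube ÷ the fraction of the spleen in that tube. For example, if you stained one fiftieth of the organ, multiply the tube's cell number by fifty.

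3. Log-transform the counts and compare treatments, entering experiment as a blocking factor. Convert the estimates back into fold changes with confidence intervals.

4. Calculate each subset's percentage of the donor population, which will help you distinguish an effect on one fate from an evenly weaker response.

5. Draw one point per mouse, and put the lymphocyte totals, B cell totals and unimmunized controls alongside so that readers can see the groups were comparable.

You can read a lower count as a reduced response to immunization, and call it selective if that subset's share of donor cells also drops. Dividing by nearly identical B cell totals would give essentially the same fold changes. If you saved serum, antigen-specific antibody could support a plasmablast finding.

Reports of B cell loss after clodronate are limited and inconsistent across labs, so your stable totals are plausible. Check them again in each new cohort, particularly if you change the dose or schedule.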